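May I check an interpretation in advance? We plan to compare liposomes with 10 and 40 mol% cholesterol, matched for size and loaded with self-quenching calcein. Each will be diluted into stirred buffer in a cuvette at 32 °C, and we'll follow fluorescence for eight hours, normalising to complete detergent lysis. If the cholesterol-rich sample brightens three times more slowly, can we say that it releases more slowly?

Slowness that tracks composition makes me ask what lies between release and detection, since an intervening solid can hold up one sample more than another. In Franz cells, a nylon membrane can make lipid-rich vesicles seem to release slowly, probably because they attach to it, even though free drug passes readily.

For that to happen, the cargo must have a filter to cross before it is counted. Your calcein brightens as soon as it leaves a vesicle and is diluted, in the very liquid that you are observing. There is no separating membrane to qualify.

So yes, given agreement among your usual replicates, report that the cholesterol-rich liposomes release calcein more slowly in that buffer.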